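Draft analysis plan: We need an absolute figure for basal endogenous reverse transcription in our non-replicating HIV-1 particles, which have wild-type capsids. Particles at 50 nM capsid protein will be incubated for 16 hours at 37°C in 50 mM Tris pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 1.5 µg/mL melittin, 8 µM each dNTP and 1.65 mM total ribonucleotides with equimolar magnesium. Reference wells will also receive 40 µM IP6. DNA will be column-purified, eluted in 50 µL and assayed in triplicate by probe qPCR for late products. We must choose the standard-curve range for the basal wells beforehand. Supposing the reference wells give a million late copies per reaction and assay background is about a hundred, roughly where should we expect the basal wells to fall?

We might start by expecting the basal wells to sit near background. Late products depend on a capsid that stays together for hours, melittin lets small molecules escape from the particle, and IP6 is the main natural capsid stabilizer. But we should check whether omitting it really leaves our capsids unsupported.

Among the dissolved ingredients, the ribonucleotides are the obvious substitute, but they are weak stabilizers, especially with magnesium bound, so we cannot count on them. The particle also brings its own envelope. How much of that remains at 1.5 µg/mL melittin? A few pores could feed the polymerase while leaving the core enclosed, but we cannot tell from the concentration whether that happens, or whether it would help the capsid.

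Here we need something that only experiments could show, and so far only a few have. At our particle input, doses below roughly 2.5 µg/mL allow late DNA to form without added IP6, whereas around 10 µg/mL the reaction depends on it despite the same ribonucleotides. Residual membrane may be protecting the cores, although that explanation is unproven and the size of the effect is poorly defined.

We should therefore plan for substantial late DNA in the basal wells, far above a hundred copies and perhaps near the reference. We will run tenfold standards from 100 to 10 million copies. Before calling the result basal, we will titrate melittin at 1.5, 2.5, 5 and 10 µg/mL with and without IP6, looking for a gap that widens with dose, and we will quote the melittin concentration beside our figure.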